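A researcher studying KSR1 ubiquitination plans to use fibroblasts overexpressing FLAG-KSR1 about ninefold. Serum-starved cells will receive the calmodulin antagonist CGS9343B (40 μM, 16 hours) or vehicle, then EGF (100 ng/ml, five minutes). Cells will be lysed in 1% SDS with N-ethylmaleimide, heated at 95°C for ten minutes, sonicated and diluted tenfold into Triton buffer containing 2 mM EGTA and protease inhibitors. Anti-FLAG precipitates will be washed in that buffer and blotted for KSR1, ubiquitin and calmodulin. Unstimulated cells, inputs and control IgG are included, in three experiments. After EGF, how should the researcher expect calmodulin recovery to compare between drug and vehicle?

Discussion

Start with what calmodulin must survive to reach the blot. It associates with KSR1 noncovalently and in a calcium-dependent way, so an antagonist could plausibly reduce binding in living cells. These samples, however, spend ten minutes at 95°C in 1% SDS. That treatment is designed to strip partners from KSR1 while leaving covalently attached ubiquitin in place. Any difference in calmodulin occupancy created by the drug or EGF is erased at this step.

Next consider whether the complex could form again. Calmodulin is unusually tolerant of heat and refolds readily, and tenfold dilution into Triton sequesters much of the SDS in mixed micelles. It can also recognise short peptide segments, so KSR1 need not refold completely. But the dilution and wash buffers contain 2 mM EGTA, far more than is needed to chelate the calcium carried over from cells. Refolded calmodulin will therefore be in its calcium-free form. Ninefold overexpression supplies more bait, but is unlikely to sustain a weak residual interaction through washing.

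A covalent link would escape both obstacles, yet nothing here should create one. N-ethylmaleimide caps thiols without bridging them, and mammalian calmodulin has no cysteine with which to form a disulfide. The antibody also deserves a thought, because the M1 anti-FLAG clone requires calcium and would fail in EGTA. The commonly used M2 clone does not, and the KSR1 blot will reveal whether capture worked. Neither case would produce specific calmodulin recovery.

The researcher should therefore expect calmodulin to be undetectable, or at the control IgG background, in both drug and vehicle precipitates after EGF, and likewise in unstimulated cells. It should remain visible in the inputs, while KSR1 and any attached ubiquitin are recovered normally. This forecast is very likely to hold, since denaturation and chelation each work against binding. The matching blank lanes will say nothing about whether CGS9343B disrupted the interaction inside cells, although the protocol remains well suited to its ubiquitination question.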